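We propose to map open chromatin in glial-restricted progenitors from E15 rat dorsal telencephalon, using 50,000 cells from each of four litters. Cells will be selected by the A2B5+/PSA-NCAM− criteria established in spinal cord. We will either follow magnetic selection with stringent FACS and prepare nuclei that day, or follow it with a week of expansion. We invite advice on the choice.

The proposal assumes that a phenotype names the same cell in two different tissues. Lineages often share markers, and the overlap stays hidden until someone looks in a new place. Thus Cdh5-CreERT2, a genetic label for blood vessel lining, also tags nonvascular trophoblast in the placenta, probably because Cdh5 is active there. Any comparable overlap here would survive FACS, and the other cells' open sites would be reported as glial regulatory elements.

I recommend expansion, because the overlap in this tissue is severe. Postmitotic, βIII-tubulin+ neurons outnumber all other selected cells by more than three to one. Their weaker adhesion and survival allow a separation that these antibodies cannot achieve. The authors should specify fibronectin/laminin, serum-free DMEM/F12 with N2 and 10 ng/mL bFGF, and two passages over about seven days, with unattached cells discarded. They should present the maps as those of cultured progenitors, and require undetectable βIII-tubulin in a parallel dish before preparing nuclei.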